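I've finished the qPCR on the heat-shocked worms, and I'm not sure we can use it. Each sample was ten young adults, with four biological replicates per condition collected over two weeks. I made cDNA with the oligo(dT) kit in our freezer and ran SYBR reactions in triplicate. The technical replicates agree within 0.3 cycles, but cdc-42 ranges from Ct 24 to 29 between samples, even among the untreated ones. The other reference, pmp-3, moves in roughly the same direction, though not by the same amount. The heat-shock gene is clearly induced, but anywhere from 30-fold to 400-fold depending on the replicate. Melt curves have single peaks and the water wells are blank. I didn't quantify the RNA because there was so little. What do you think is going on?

Most likely you recovered very different amounts of RNA from each tube. Five cycles is about 32-fold, and two references moving together points to input or reverse transcription, while your triplicates clear the qPCR pipetting. The induction is convincing, but I wouldn't quote a precise size yet.

I'd consider these causes, in order:

1. Lysis or recovery varied. With ten worms, a few unbroken cuticles or animals stuck in a tip matter. Count them into the tube, freeze-crack them in TRIzol, confirm that they have broken, and use a microcolumn with DNase.
2. Degradation or reverse transcription varied. Oligo(dT) priming penalises amplicons far from the poly(A) tail when RNA is damaged, which could explain the references shifting unequally. Warm proteinase K lysis can cause such damage, so if you used it, try bead-milling the worms without digestion. Use a fresh kit with random hexamers plus oligo(dT), and process everything together.
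3. The baseline or biology varied. Untreated heat-shock transcripts are barely detectable, so a noisy denominator or a little genomic DNA can swing the fold change enormously. Staging and heating add to this, so match ages, submerge sealed plates in a water bath and keep recovery time fixed.

Start with the numbers you have. Normalise to the mean Ct of both references, and plot treated and untreated ΔCt separately by date. If the treated values cluster, the fold range is mostly baseline noise. If the gap between references varies by more than about a cycle, the normalisation is shaky too.

Then run your best and worst cDNAs undiluted and at 1:5. A shift well under 2.3 cycles indicates inhibition, which dilution may fix. If RNA remains, repeat the reverse transcription with no-RT controls, since water blanks cannot reveal genomic DNA. Samples that converge implicate the original reaction, whereas a persistent gap implicates the RNA.

If the references track acceptably and no-RT wells are clean, report the individual log2 changes with their mean and confidence interval. Should you need to resolve modest differences, repeat with 50 to 100 worms per sample and equal, Qubit-measured input.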